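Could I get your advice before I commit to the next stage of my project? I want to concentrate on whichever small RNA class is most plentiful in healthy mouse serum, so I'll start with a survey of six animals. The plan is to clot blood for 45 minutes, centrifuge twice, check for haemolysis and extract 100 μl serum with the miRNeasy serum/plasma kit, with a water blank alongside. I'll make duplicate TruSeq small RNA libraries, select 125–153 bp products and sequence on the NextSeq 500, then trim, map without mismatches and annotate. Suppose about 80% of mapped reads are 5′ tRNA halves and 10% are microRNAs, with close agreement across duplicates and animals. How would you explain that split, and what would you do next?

TruSeq works by ligating adapters to a 3′ hydroxyl and a 5′ phosphate, then reverse transcribing across the insert. Mature microRNAs have exactly those ends and are easy to copy. Many 5′ tRNA halves instead end in a cyclic phosphate left by the nuclease that made them, which blocks ligation, and some carry methylated bases that stall reverse transcriptase. Your size window also comfortably includes microRNA products, while halves of 30–34 nucleotides sit around its upper edge.

So could the kit be choosing the winner? Ligases do favour certain sequences, sometimes strongly, and your duplicates would share that bias. Another kit could well shift the percentages and reorder individual species. But to reverse the classes, this workflow would have to favour halves over the whole mixed microRNA population by more than eightfold, even though end chemistry, modifications and size selection all work against halves. That seems unlikely. If anything, you would be undercounting them.

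I would explain the split as 5′ tRNA halves really being much more plentiful than microRNAs in these sera. That makes biological sense. Cells contain far more tRNA than microRNA, nucleases readily cut the exposed anticodon loop, and certain 5′ halves resist further digestion by folding, dimerizing or binding proteins. Those survivors accumulate in serum. Agreement across six animals, assuming a clean blank and no haemolysis, would make it a consistent feature of your healthy mouse serum, although 80% remains a share of reads rather than an exact molar fraction.

With that result, I would commit to the tRNA halves. Next, break the reads down by parent tRNA and cleavage position, grouping genes that yield identical fragments. Expect a few families, probably including glycine and valine, to account for most of them. Then set up RT-qPCR assays for the leading fragments and use those for your next biological question.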